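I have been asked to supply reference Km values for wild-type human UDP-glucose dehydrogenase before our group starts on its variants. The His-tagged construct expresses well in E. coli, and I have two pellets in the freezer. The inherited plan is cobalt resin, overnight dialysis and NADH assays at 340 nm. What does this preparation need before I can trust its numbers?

I need to remove UDP-4-keto-xylose, an inhibitor the enzyme picks up in E. coli. It survives salt washes, dialysis and gel filtration, causes a lag that looks intrinsic, and inflates both Km values. Before eluting, I will wash the bound protein with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak has passed. After dialysis, I will boil a concentrated aliquot, spin it and scan the supernatant. I want almost no nucleotide absorbance at 262 nm, and no lag in assays of the unboiled stock.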